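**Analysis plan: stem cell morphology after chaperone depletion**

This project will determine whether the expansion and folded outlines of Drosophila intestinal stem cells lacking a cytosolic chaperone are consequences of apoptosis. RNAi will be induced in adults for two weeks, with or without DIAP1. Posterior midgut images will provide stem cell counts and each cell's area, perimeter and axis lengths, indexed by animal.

Because DIAP1 can itself expand these cells, persistence alone will not establish independence. That effect is sparsely documented, so we will measure it in age-matched DIAP1-only and driver-only animals. Expansion will count as apoptosis-independent only beyond the DIAP1-only level, with similar expansion reported as inconclusive.

Larger cells also tend to have more folded outlines. If form factor (4π × area/perimeter²) varies with area, we will compare gut medians of size-matched cells, testing RNAi plus DIAP1 against DIAP1 alone (persistence) and RNAi alone (rescue). Unadjusted results and alternative size limits will accompany these comparisons.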